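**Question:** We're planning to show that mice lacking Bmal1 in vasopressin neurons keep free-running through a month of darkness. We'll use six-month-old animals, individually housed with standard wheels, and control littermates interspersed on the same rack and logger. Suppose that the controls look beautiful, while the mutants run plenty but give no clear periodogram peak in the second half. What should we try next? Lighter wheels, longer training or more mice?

**Best answer:** People will tell you to look for a logger fault, but clean controls on the same equipment would make that unlikely.

All three of your ideas keep the same readout and try to get more from it. That helps when a steady rhythm is buried in noise. An impaired clock, though, may stop organizing one behavior over time while still showing in another, and more data on the first behavior won't reveal the second.

For you, that first behavior is running. You could spend several cohorts reproducing a real loss of wheel rhythm, then wrongly decide that the mice have no rhythm at all.

Mice of this genotype usually remain weakly rhythmic under infrared sensors, yet most can become arrhythmic on wheels after about 10–20 days in darkness. Don't rely on wheels to rescue them. Results elsewhere are mixed, and the cause, including whether wheels themselves are responsible, is unknown, so check it in your own hands.

First inspect the actograms and run chi-square periodograms on each animal's first and last ten days. An early peak that later disappears would fit this pattern. Next, record motion or body temperature for four weeks in darkness in parallel groups with and without wheels, each with controls. Score equal windows in all of them, and state any claim of persistence together with the assay and the days that support it.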